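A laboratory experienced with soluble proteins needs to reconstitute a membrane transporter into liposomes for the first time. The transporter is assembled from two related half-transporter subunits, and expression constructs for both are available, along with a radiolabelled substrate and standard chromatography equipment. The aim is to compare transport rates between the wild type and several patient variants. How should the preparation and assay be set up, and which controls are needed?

Co-express the halves with different tags and purify sequentially through both, then by SEC in DDM/CHS. This depletes homodimers, which could make assembly defects look like transport defects. Some may persist if either half self-associates strongly, so check each preparation for a 1:1 subunit ratio by calibrated fluorescence or quantitative mass spectrometry.

Mix with detergent-destabilised liposomes at about 1:100 protein to lipid by weight, remove detergent with Bio-Beads and wash by ultracentrifugation. Assuming an ABC transporter, start uptake with 5 mM MgATP plus a regenerating system. Sample over 0.5 to 10 minutes by rapid filtration, or spin columns for hydrophobic substrates, and compare initial rates.

- Measure background with empty liposomes, no ATP and a Walker B mutant.
- Distinguish uptake from binding by osmotically shrinking the vesicles.
- If one half is in excess, assay it alone and subtract its proportional contribution.
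- Normalise to incorporated heterodimer with outward-facing ATPase domains, measured by protease accessibility.

Establish wild type first, then run it alongside three independent preparations per variant, recording heterodimer yield and ATPase activity.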